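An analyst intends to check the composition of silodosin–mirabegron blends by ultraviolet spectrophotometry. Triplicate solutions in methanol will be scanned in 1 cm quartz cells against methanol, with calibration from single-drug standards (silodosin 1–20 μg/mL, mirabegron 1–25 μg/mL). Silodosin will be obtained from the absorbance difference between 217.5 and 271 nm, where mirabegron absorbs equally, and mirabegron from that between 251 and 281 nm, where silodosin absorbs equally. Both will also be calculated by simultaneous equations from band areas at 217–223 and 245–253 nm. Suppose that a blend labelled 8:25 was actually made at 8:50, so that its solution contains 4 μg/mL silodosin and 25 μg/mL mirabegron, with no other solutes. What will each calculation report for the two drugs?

Both calculations assume dissolved compounds whose absorbances are linear and additive, so let's see whether our sample qualifies. We have two drugs at micromolar concentrations in the same solvent as the standards, with no excipients and little prospect of association. Silodosin is within its calibration, and mirabegron is at the top of its own. Neither calculation uses the labelled ratio.

Could excess mirabegron leak into the silodosin result? Its absorbance is equal at 217.5 and 271 nm, so doubling it doubles both contributions and their difference remains zero. A small wavelength mismatch would leave a residual that doubles too, and methanol background is more troublesome near 217 nm. We might lose a few percent in silodosin accuracy, but a misleading result would require a substantial failure of the stated equality. Silodosin cancels similarly at 251 and 281 nm. The band-area equations explicitly include both drugs, and the bands weight them differently enough to separate them.

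We should therefore get about 4 μg/mL silodosin and 25 μg/mL mirabegron from both the absorbance differences and the simultaneous equations. Against the 4 and 12.5 μg/mL expected from the label, that is about 100% and 200%, correctly revealing the 8:50 blend.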